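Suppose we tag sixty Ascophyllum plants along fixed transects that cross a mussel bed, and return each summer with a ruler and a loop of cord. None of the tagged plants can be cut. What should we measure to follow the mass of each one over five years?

A bundle's volume scales with length times girth squared, and length × maximum circumference² predicts clean, harvested mass best. But a cord measures everything it encloses, and 10% extra girth gives 1.1² = 1.21 times the estimate. Field experience suggests that mussels inflate this girth and that separating heavily fouled shoots breaks them.

One workable alternative is to circle all shoots 2–3 cm above the holdfast, which disturbs little. Fit log mass = a + b log(length × basal circumference) on cleaned, untagged plants over 10 cm. Accept the weaker fit, and record length and basal circumference every summer from the first.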